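A biochemist would naturally assume that if a reaction stops without its ubiquitin carrier protein, the carrier must have been delivering ubiquitin. Yet with a truncated form of the ligase HUWE1, a carrier that cannot be loaded still supports product formation. How is unknown, but omitting it makes an inactive protein look active.

What I take from this reading is that needing something to be present doesn't show which of its properties is needed.

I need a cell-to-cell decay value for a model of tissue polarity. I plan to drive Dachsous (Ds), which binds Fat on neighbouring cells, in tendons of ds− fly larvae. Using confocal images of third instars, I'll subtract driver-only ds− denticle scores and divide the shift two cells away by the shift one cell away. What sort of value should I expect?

This is another leave-it-out comparison, and it will collect every effect of the added protein under one name. Ds stands for the carrier, binding Fat for delivering ubiquitin, and denticle shifts for product. I would probably get a small, nonzero ratio, and build into my model a propagation that may not exist.

The relevant fact about these larvae is that distant rows also shift when Ds is driven without Fat, where no signalling bridge can form. This remains unexplained. After correction I expect a value indistinguishable from zero, though the evidence is too thin to exclude weak relay.

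I'll drive the same construct in ft− larvae. Unlike swapping a protein in a tube, that alters the starting pattern, so I also need driver-only ft− animals. With at least five larvae in each of the four groups, I'll subtract the ft− shift from the ds− shift at both distances, and only then take the ratio.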